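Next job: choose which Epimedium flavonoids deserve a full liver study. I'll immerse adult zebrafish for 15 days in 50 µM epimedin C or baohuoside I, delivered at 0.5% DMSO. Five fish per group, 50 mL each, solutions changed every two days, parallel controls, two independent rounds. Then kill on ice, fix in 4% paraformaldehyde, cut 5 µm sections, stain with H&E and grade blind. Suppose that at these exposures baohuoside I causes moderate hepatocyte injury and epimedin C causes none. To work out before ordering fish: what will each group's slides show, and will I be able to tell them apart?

The slides will reflect each compound plus anything the vehicle contributes, so could 15 days in 0.5% DMSO damage the liver by itself? That is above the 0.1% or less usually preferred for long exposures, but well short of the few per cent at which overt toxicity is expected in zebrafish. Subtle metabolic changes are possible, but moderate injury on H&E is unlikely. Both treatment groups also receive the same DMSO on the same schedule, so it cannot produce damage in one while sparing the other. The parallel controls, kept at 0.5% DMSO, will set the baseline for grading.

Control livers should show closely packed polygonal hepatocytes with round, regular nuclei and orderly sinusoids, plus some normal cytoplasmic clearing from glycogen and lipid. Epimedin C livers should look the same.

Baohuoside I livers should show some combination of swollen, vacuolated hepatocytes, disordered architecture, shrunken or fragmented nuclei and scattered cell death. I'll score these features separately and match the sexes across groups, since normal male and female livers stain differently.

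Moderate injury against none is a large difference for blind grading, and five fish per group in each of two rounds should reveal it. I will be able to tell them apart: baohuoside I slides will show injury, epimedin C slides will resemble the controls, and baohuoside I goes forward to the full study.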